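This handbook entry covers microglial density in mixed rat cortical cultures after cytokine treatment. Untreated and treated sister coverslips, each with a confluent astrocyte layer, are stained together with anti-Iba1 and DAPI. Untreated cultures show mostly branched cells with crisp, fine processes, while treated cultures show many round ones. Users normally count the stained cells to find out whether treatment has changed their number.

1. Count every nucleus inside an Iba1-positive cell body, whether round or branched. This ordinary count is appropriate here. Undercounting becomes a concern when totals in mixed cultures come from isolectin IB4, which can leave ramified microglia indistinguishable from the astrocytes beneath them. These coverslips carry Iba1, which labels both forms, and their fine processes are visible, so no additional stain is needed.

2. Take those counts from at least ten random fields per culture, imaged with the same settings. Random selection prevents conspicuous clusters from being overrepresented.

3. Keep the filenames coded while scoring, so that expectations about the cytokine have less influence on borderline calls.

4. Divide each culture's count by its total imaged area. Fields from one culture are subsamples, so they should contribute a single density.

5. Compare treated cultures with their untreated sisters, because baseline numbers vary between preparations. A consistent difference can be reported as a change in microglial density, since cells remain countable when they change shape.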